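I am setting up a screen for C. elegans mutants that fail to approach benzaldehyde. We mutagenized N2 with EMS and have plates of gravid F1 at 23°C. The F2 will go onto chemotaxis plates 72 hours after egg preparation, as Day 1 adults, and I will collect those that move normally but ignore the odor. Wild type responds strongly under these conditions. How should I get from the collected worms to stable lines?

A hermaphrodite makes a fixed supply of sperm and has largely spent it by Day 4 of adulthood. Screens that select at that age must therefore mate the chosen animals with young males, and can improve recovery with an earlier pulse of 25 µM FUdR, from 48 to 72 hours after egg preparation at 23°C. You are selecting on Day 1, when most of the self brood is still to come. Your worms need neither the pulse nor males for recovery, so let them self-fertilize as usual.

1. Bleach the gravid F1 and grow the F2 eggs on seeded, drug-free NGM. Keep separate pools so that you can tell which mutants arose independently.
2. At 72 hours, wash the adults free of bacteria and run the assay alongside wild type. Leave out sodium azide, since you want healthy animals back.
3. Collect the worms that move well but do not approach the odor. Assay them again that day, because some normal animals miss the spot by chance.
4. Put each remaining candidate on its own seeded plate and let it lay eggs. An F2 that is homozygous for a recessive mutation will give homozygous self progeny.
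5. Grow each line, synchronize it and test it as a population on Day 1, with wild type of the same age. Keep lines that fail on separate days.
6. Check their movement and their response to another attractant, such as diacetyl, to distinguish selective odor defects from general sensory or motor problems.
7. Freeze the confirmed lines, treating those from one pool as possible siblings. Backcross them to N2 and recover the phenotype in the F2 before mapping.

Mating at the recovery step would only slow you down here, because it would hide recessive mutations in heterozygous offspring for a generation.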